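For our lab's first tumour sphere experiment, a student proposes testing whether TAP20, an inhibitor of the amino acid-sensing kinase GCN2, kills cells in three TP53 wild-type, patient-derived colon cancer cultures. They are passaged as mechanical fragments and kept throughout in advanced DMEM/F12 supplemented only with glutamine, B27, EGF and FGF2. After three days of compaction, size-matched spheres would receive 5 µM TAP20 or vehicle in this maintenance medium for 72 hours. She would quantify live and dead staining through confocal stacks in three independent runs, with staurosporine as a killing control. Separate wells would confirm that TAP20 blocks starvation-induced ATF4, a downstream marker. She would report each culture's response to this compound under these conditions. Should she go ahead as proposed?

The first thing I wonder is whether GCN2 has anything to do in such rich medium. Most amino acids are there at tenths of a millimolar, so a 200 µl well holds tens of nanomoles of each. A sphere of a few thousand cells making a microgram of new protein needs under a nanomole of each, so bulk starvation within 72 hours is unlikely at ordinary densities. TAP20 may well kill very little. But she is asking whether it kills in maintenance medium, and a negative result answers that. Starving the spheres would change the question.

Could a negative just mean inactive drug? Albumin in the medium will bind some, but the ATF4 wells check that the compound can block the pathway. As for access, even with diffusion slowed to one square micrometre per second, travelling 100 µm takes a few hours out of 72. Conversely, 5 µM might kill through another kinase, but she is reporting a response to the compound without claiming GCN2 dependence.

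Now, might the cultures be dying anyway? Dissociation can kill colon cells, and some cultures need niche factors missing from this recipe. These, though, are passaged as fragments, already live in this medium and get three days to compact. Nothing is withdrawn at dosing, so I see no new stress to provoke their intact p53, and the vehicle spheres reveal background death.

That leaves the imaging. Confocal signal fades over roughly 50 to 100 µm, so the centres of large spheres would be undersampled, and spheres several hundred micrometres across can develop dead cores unaided. Starting with matched sizes keeps those effects broadly comparable between arms, while staurosporine shows that killing is detectable in each culture. Staining dead cells also separates killing from slower growth, which diameter alone could not do. Three independent runs should reveal a substantial effect, and she isn't generalizing from three patients to a genotype.

I'm fairly confident that none of these undermines the modest claim she intends to make. Yes, she should go ahead as proposed.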